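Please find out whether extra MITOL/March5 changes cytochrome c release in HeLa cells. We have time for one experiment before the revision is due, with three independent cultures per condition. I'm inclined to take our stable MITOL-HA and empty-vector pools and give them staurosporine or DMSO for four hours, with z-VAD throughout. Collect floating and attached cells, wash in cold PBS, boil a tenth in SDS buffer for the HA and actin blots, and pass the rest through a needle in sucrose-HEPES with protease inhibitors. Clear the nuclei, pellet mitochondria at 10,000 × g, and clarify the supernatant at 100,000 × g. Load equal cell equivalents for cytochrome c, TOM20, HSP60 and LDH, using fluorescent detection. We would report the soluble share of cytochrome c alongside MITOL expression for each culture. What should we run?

With only one experiment available, I need soluble cytochrome c to reflect release inside the cell. Fractionation does that when homogenization opens the plasma membrane and spares the mitochondria, and staurosporine-treated HeLa cells in sucrose buffer are very ordinary material for it. What differs here is extra MITOL, which can alter mitochondrial shape and conceivably fragility. Needle damage should then show up as soluble cytochrome c in the MITOL DMSO samples, with HSP60 marking outright rupture. TOM20 will reveal mitochondrial carryover, and LDH will show whether the pools broke open equally.

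Could I lose the cells that responded most? Collecting floaters covers that, and z-VAD should limit disintegration and leakage into the medium. It should not block the release itself, which staurosporine triggers upstream of caspases. MITOL might also change mitochondrial abundance, but a soluble share calculated from equal cell equivalents allows for different starting amounts, and fluorescent detection suits that ratio.

Stable pools can lose expression, although I will have an HA measurement from each culture, taken before fractionation. Boiling can aggregate membrane proteins, but MITOL is fairly small, and I think losing its band is unlikely. That aliquot also has no bearing on the cytochrome c measurement. My remaining uncertainty is the single time point, since I could miss a modest shift in timing. Four hours should catch release under way, though, and I have no grounds for thinking another time would be better. Adding one would double the homogenizations and leave fractions waiting.

None of these risks justifies changing the protocol, so I will run it as planned. The revision will show each culture's soluble share beside its MITOL expression, with the conclusion stated for four hours of staurosporine under caspase inhibition.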